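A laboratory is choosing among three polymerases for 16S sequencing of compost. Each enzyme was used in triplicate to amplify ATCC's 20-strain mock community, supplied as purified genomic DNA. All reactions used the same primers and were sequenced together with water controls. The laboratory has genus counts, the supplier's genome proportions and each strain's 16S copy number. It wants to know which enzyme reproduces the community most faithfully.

A hasty ranking against raw genome proportions would blame the enzymes for differences in 16S copy number. The proper target follows from how reads arise.

A strain with genome fraction g and c copies per genome supplies templates in proportion to g × c. With even amplification, its expected read share is therefore e = g × c / Σ(g × c). Observed shares also reflect amplification efficiency and, when the input is cells, DNA recovery.

That recovery term can be peculiar to a product. ATCC's whole-cell mix can give about five times its nominal Bacillus share with otherwise sound methods, so extraction comparisons need two independent mocks. Here the input was purified DNA. The recovery term drops out, and ranking against this one standard is appropriate.

Sum the expected shares by genus. For each replicate, calculate Bray-Curtis dissimilarity as ½ Σ|o − e|, where o is the observed share. Choose the enzyme with the lowest mean, treating gaps within replicate scatter as ties. If all three miss a genus, check primer matching and classification.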